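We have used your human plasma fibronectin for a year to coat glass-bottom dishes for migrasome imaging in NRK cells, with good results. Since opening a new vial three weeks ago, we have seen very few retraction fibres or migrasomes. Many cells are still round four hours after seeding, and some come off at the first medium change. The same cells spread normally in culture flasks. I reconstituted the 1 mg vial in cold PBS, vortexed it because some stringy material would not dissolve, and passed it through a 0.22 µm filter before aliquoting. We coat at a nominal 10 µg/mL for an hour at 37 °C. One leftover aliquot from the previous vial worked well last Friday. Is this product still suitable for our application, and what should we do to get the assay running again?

Yes, human plasma fibronectin is still suitable. Most likely, much of the protein in the new vial was lost during reconstitution. Fibronectin dissolves poorly in cold buffer and aggregates when vortexed, so the stringy material was probably fibronectin that the filter then removed. Your dishes would have received far less than 10 µg/mL, which explains the poor attachment and missing fibres. Normal spreading in flasks and success with the old aliquot both point to this preparation.

Please set those aliquots aside and start with a fresh vial:

- Bring it to room temperature and add the sterile diluent specified on the datasheet, commonly water, to give 1 mg/mL.
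- Leave it at 37 °C for 30 to 60 minutes without vortexing or shaking. If strands remain, allow longer, as a small residue is usually harmless.
- Work aseptically and skip the filtration.
- Store single-use aliquots in low-binding tubes at -20 °C or below, and thaw them without agitation.
- Dilute gently to 10 µg/mL in PBS and coat for an hour at 37 °C as before.

To confirm the cause today, measure the A280 of a suspect stock aliquot against PBS. A 1 mg/mL solution should read about 1.3 with a 1 cm path, while dilute stocks are better checked by micro BCA. If useful protein remains, you could coat at the corrected concentration while awaiting a new vial, but keep those dishes out of quantitative comparisons.

Before resuming experiments, seed the same cell suspension on the fresh preparation, the suspect one, uncoated glass and any remaining old stock. Well-coated dishes should show spreading within one to two hours, and fibres and migrasomes after overnight culture.

If the gently dissolved vial also fails, or much of it stays insoluble, send us the lot numbers, storage history and comparison images so that we can investigate the lot.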